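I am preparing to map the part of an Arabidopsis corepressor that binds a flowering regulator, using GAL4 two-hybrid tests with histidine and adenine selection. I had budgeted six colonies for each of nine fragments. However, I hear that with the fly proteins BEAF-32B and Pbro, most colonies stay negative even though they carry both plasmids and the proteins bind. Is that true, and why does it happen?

Yes, it is true. Under that selection, about 5–10% of colonies carrying BEAF-32B as bait and Pbro as prey activate the reporters. Even a Pbro fragment that pulls down strongly reaches only about a fifth.

The reason is not known. The contact could be weak or depend on a conformation the proteins seldom adopt, or colonies could vary in plasmid number or fusion abundance so that only the highest expressers grow. Those percentages belong to the fly pair in pOBD2 and pOAD, so for your plant proteins they are a possibility to plan for. Six colonies would miss a 10% response about half the time, enough to put a domain boundary in the wrong place.

I would proceed as follows.

1. Hold back the fragments and transform the full-length pair, the bait with empty prey vector, and the prey with empty bait vector. Select on medium without tryptophan and leucine.
2. Transfer about 100 colonies from each transformation to medium that additionally omits histidine and adenine and includes X-α-Gal. Sampling this many and keeping them apart matters most, since a mixed patch cannot reveal what share responded.
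3. Count the patches that show both growth and blue colour. Compare the pair against each control using Fisher's exact test, and patch more if a narrow lead is not significant.
4. If only a minority responds but it clears background, the first thing I would try is the same count on 50–100 colonies for all nine fragments. Do not rank their affinities from it.
5. Check infrequent positives with a separate transformation and a pull-down using proteins made in bacteria.
6. Describe fragments without responders as "not detected". The 95% upper bound is roughly 3/n, or 6% for 50 colonies and 3% for 100.

If nearly every full-length colony responds and the controls are clean, keep your six-colony format and accept fragments that are just as uniformly positive. In either case, take the negative fragments that define your boundary to about 100 colonies before drawing the map.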